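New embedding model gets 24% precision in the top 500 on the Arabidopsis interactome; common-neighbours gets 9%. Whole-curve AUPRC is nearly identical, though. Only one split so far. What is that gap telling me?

Most likely the embedding model is better at the very top of the ranking and no better, or slightly worse, further down. You have 120 hits against 45, but if the test set holds thousands of positives, those cover little recall and barely move AUPRC. For choosing pairs to test, that is the gain that matters, provided the hits are the kind you want.

The gap is too large to be simple counting noise, but the pairs aren't independent, so I'd check four things:

- The hits may be homodimers. Self-pairs are usually positive far more often than other pairs, and embedding similarity can favour them while common-neighbours code often skips them. Count them in each top 500. If there are many, drop them from both models' candidates and the test positives, rescore a fresh top 500, and assess homodimers separately.
- Hubs or a few families may supply most of the hits. Count the distinct proteins among the remaining hits and compare with ranking by the product of training degrees. If that approaches your model's precision, you have mostly learned popularity, and should evaluate with degree-matched negatives.
- The split may be lucky or leaky. Remove reversed duplicates and repeat on five to ten splits, comparing the methods within each. If you use sequence features, hold out paralogues together.
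- The baseline may be weak. Common-neighbours produces many ties and does poorly on binary interaction data, so break ties randomly and add degree-normalised L3, which scores paths of length three.

Start by counting self-pairs and plotting precision against rank on a log axis, which needs no retraining and shows where the advantage ends. If it survives these checks, report precision at your experimental budget alongside AUPRC.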